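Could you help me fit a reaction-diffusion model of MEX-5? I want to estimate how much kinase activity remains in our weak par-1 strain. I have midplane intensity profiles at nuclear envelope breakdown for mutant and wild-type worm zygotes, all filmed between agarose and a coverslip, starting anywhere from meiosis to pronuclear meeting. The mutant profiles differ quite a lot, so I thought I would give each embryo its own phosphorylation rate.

Before fitting, sort embryos by their stage when the coverslip touched down. Compression during polarity establishment can scatter weak mutants while sparing wild type, and your model would translate that scatter into kinase activity. For both strains, fit only embryos mounted during maternal pronuclear migration or later. Two visible pronuclei are insufficient, and uncertain cases go out. If too few remain, dissect more mothers for zygotes that polarized in utero. Support comes from a single allele, so plot gradient strength against mounting stage, and tighten the cutoff if the earliest retained mutants stand apart.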